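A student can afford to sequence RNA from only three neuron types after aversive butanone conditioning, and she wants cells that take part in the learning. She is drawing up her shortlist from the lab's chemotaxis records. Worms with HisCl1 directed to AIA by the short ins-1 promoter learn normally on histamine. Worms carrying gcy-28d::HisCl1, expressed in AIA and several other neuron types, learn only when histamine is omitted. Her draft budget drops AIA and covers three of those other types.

**Do these records justify dropping AIA?**

No. Other neurons may compensate when only AIA is silenced, or the narrow driver may silence it weakly. She could spend her budget on bystanders.

**Which experiment should precede sequencing?**

She should express sense and antisense HisCl1 RNA from the long ins-1 promoter in the gcy-28d strain, check the knockdown's cell specificity, and retest learning on histamine.

**What outcome would put AIA on the shortlist?**

Restored learning would, because sparing AIA would have reversed the defect. Its partners would still be unidentified.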